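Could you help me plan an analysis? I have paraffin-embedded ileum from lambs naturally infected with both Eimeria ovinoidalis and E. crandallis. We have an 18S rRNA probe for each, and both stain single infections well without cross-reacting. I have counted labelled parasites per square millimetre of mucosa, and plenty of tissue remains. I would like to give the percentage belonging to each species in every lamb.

First find out how many parasites your probes leave unlabelled. Clean controls cannot guarantee complete detection in co-infected gut, and percentages of the summed counts would conceal the misses. For every lamb, cut three serial sections and put an Eimeria-wide probe on the middle one, with a species probe on either side. Count matching areas to get species densities A and B and genus density G. If A + B matches G within the variation between repeat genus sections, use ordinary percentages. If it falls short, give A/G and B/G and call the remainder unassigned.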